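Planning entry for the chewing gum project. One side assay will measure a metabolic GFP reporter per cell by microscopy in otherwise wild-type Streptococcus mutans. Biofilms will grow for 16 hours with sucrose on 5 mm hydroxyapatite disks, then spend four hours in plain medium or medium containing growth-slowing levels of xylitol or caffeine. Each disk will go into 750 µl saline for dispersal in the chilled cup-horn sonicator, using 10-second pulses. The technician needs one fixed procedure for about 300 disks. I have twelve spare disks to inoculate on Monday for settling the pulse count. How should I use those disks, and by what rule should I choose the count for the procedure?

The quantity to protect is fluorescence per cell, so dispersal must supply a representative sample of intact cells that can be outlined individually. Complete recovery is unnecessary. Colony counts would be a poor guide, because breaking chains raises them while killing lowers them, and a plateau can conceal both.

Sucrose-grown biofilms are bound by insoluble glucan. Too few pulses would favour loosely attached cells, whose metabolism may differ from that of cells inside clumps, while too many could release GFP from damaged cells. Both effects can be followed in the images through the yield of measurable cells and their median brightness. Short chains are acceptable wherever their cells can be resolved.

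All disks share the first 16 hours, so their matrix should be broadly similar. However, four hours of xylitol or caffeine could alter cohesion or fragility, and a count chosen on controls alone could turn that difference into an apparent reporter response. Covering all three conditions leaves four disks each. Assigning one count per disk would sacrifice replication, whereas sampling cumulatively gives a whole curve from each. Seven 5 µl withdrawals remove under 5% of the volume, too little to change sonication much, and chilling with fixed rests should limit both heating and further GFP maturation.

Grow four disks per condition. Image 5 µl from each after 1, 2, 4, 6, 9, 12 and 18 cumulative pulses, with 30-second chilled rests. Adopt the lowest count at which, in all three conditions, measurable cell yield averages at least 80% of each disk's maximum and median fluorescence changes by under 10% at the next sampling point. This is likely to give one dependable procedure for all 300 disks.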